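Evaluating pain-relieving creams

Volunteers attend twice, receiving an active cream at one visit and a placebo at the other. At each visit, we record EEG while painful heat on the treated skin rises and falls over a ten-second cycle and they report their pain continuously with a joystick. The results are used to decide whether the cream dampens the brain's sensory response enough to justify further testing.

Most people would first compare summed harmonics between visits. However, rating can add harmonics, so altered joystick use could pass for sensory dampening.

1. Remove brief, repeating evoked responses identically at both visits, because they can imitate slow oscillations.
2. Base the decision on 0.1 Hz log power minus the mean of the adjacent bins, because rating appears to affect this frequency little. Confirm that it is reliable under placebo.
3. Include runs without rating, and count only harmonics that persist there, using those runs' values. Evidence is limited, so check the fundamental against these runs too.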